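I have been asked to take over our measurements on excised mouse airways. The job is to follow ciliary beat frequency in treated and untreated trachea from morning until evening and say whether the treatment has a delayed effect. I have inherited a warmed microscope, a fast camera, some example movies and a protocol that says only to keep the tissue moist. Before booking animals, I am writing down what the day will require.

These numbers come from filming cells that have been cut off from their blood supply and are living in whatever liquid I give them. Each frequency therefore reflects the bath and the hours since dissection as well as the treatment.

My instinct would be saline, but the cilia would stop in it by afternoon. Potassium buys about two hours of normal function, and glucose prevents the later slowing. Surprisingly, I can leave out calcium, magnesium and buffer, provided my question does not hinge on external calcium or fixed pH.

So I will make a liter containing 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). The trachea goes into that from the first cut and stays at 37–37.5 °C, with no CO₂, for at most 12 hours. I must resist chilling spare pieces, since several hours in the cold can silence nearly half the beating cells.

Next I need a reference. Healthy tissue in this bath should end the day roughly a third faster than it began, which would look just like a delayed effect. Nobody knows why it happens, and richer medium does not cure it. I will split every trachea and judge the treated half against its untreated half at the same hour.

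At each reading I will take one second at about 300 frames per second for frequency, then ten seconds at 30 for beating-cell counts and 1 µm bead tracks. Otherwise a few lively survivors could fool me. Net displacement over path length should start above 0.9, and something near 0.2 would mean the beads are only diffusing.

The recipe is thinly supported, and only for frequency. My first booking will be a full-day pilot against L-15 with 10% fetal bovine serum, to see my own drift and check flow, viability, pH and the effect of repeated filming.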